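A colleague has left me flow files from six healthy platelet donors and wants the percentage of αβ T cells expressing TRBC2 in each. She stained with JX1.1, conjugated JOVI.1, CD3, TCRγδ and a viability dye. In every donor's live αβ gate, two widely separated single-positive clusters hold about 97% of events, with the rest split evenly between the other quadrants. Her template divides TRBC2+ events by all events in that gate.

Is there any reason not to count directly? That goes wrong when a weak TRBC2 stain, as SAM.2 can be, lets real positives sink into the negative population. They then appear as excess double negatives, and dividing by single positives does not undo the loss. A clone's performance varies from lab to lab, so the evidence that matters is our own co-stain.

Here the clusters are far apart and only about 1.5% of cells are negative for both chains. That is what good staining of healthy blood looks like, and it leaves no sizable pool of missed cells. Her template is right.

I'll keep the live, single CD3+TCRγδ− gate and calculate 100 × TRBC2+ events / all αβ events, glancing at gate placement as I export each donor. I have no need to infer the answer from TRBC1-negative cells, which is a fallback for healthy samples with two clean peaks and no validated TRBC2 stain. She will get six directly measured percentages, with the clone names and a representative plot.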